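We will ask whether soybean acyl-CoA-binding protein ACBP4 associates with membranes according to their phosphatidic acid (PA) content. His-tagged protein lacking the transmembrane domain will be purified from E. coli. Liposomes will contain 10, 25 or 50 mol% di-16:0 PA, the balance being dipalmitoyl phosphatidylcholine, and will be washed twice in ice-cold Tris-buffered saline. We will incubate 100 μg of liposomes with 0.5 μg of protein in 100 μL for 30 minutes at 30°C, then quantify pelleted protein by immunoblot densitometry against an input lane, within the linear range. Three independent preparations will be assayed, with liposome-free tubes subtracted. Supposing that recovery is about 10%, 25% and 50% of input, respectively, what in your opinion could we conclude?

Since acyl-CoA-binding proteins can bind phosphatidylcholine, the filler could contribute to your signal, and liposome-free tubes would not reveal that. However, phosphatidylcholine falls from 90 to 50 mol% while recovery rises fivefold. Even if all the binding at 10% PA came from the filler, it would explain little of the 50% recovery. Your values also extrapolate to roughly zero without PA, so this background is probably small.

Unequal pelleting would have to differ about fivefold to create the trend, which is unlikely with washed liposomes already selected for sedimenting. Lipid packing matters more for how far you generalise. Both dipalmitoyl lipids melt above 30°C, so these bilayers will be largely in the gel phase, and PA may cluster. That could change the apparent affinity, but the association would still depend on PA content.

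You could conclude that the soluble portion of ACBP4 associates with these liposomes increasingly with PA content, roughly in proportion over the range tested. This does not yet distinguish PA recognition from attraction to negative charge, or establish recruitment of the full-length protein in cells. To extend the claim, compare PA with phosphatidylglycerol or phosphatidylserine at matched charge in fluid liposomes, alongside phosphatidylcholine alone.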